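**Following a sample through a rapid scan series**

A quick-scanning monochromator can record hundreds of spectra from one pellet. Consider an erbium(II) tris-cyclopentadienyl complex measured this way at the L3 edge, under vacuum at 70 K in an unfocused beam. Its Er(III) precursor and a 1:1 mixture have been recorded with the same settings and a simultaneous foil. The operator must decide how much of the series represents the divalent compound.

Base the decision on the curvature of the rising edge. Tracking the main peak is unreliable because this ion is 4f¹¹5d¹, and losing its diffuse 5d electron moves the peak by no more than about 1 eV. The trivalent precursor, however, carries a faint shoulder that the divalent complex lacks.

Average consecutive scans into blocks, calibrate and normalize them, and calculate d²μ/dE² on a shared energy grid. Smooth everything equally, just enough for the precursor's shoulder to repeat between blocks. It appears as a minimum 2–3 eV below the absorption maximum, separate from the peak's own minimum.

Next, confirm that the weaker dip in the mixture is visible at the noise level of your sample blocks. If it is not, average more scans, because absence would prove nothing. Blocks without the dip then count as predominantly divalent, while ingrowth signals trivalent material. This judgment is qualitative and has no established detection limit.

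Finally, check that the sample peaks slightly below the precursor and shifts to the trivalent position after air exposure. The shoulder may not appear, since decomposition products can differ from the precursor.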